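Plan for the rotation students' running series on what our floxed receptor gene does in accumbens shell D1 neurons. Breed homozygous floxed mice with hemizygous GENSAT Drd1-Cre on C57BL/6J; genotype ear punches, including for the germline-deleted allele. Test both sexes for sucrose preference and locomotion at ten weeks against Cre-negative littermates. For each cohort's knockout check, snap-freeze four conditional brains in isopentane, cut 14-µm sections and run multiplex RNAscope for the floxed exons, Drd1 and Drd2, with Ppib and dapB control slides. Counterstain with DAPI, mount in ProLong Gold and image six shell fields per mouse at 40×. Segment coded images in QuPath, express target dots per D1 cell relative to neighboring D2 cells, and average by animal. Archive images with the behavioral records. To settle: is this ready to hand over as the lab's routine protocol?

RNAscope dots report transcripts containing the probed sequence, so targeting the floxed exons is appropriate: a shortened transcript lacking them should not disguise successful deletion. Ppib checks RNA preservation, dapB checks nonspecific background, and neighboring D2 cells share the section's processing. Dots assigned to the wrong cell in densely packed tissue could understate the loss, but are unlikely to create a large false one.

The harder question is what the D1-to-D2 ratio would be without any deletion. Only conditional brains are examined, and nothing stated establishes that the two cell types normally express this receptor equally. Many receptors differ markedly between them. If this one is naturally scarce in shell D1 neurons, a low ratio would appear even if Cre did nothing. If it is naturally enriched there, substantial deletion could leave a ratio near one. Neither control slide supplies the missing baseline, and repeating the check in every cohort would reproduce the same ambiguity. The D2 reference could also shift through unintended recombination or compensation.

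Other concerns carry less weight. Germline recombination is a real possibility with Cre drivers, but genotyping for the deleted allele already addresses it. Hemizygous breeding keeps transgene dosage consistent, and littermates match the background, although an effect of the transgene itself is not strictly excluded. Drd1-Cre also acts outside the shell, including in dorsal striatum, so behavioral differences describe deletion across Cre-expressing cells. That limits anatomical claims without invalidating the measurements.

The protocol needs one change before handover: include Cre-negative floxed littermates in each cohort's RNAscope run, processed alongside the conditional brains, and compare dots per D1 cell and per D2 cell between genotypes as well as the ratio. These animals are already available from behavioral testing. Selective deletion should lower the D1 signal while leaving D2 roughly unchanged. Confidence that this comparison is needed is high, because without it students risk recording a normal difference between cell types as a confirmed knockout.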